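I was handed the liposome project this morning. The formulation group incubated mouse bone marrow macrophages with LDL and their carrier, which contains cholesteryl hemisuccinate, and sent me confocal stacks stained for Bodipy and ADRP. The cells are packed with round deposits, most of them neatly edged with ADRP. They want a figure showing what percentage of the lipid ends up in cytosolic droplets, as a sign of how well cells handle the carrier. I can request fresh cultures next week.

I can't get that percentage from these stacks. In RAW264.7 cells given hemisuccinate-enriched LDL, ADRP can make excellent rings around lipid that other evidence puts in endolysosomes. Nobody knows whether it sits on them or on unresolved neighbors. If that happens here, I could misassign most of the lipid, so I need to look for a lysosomal membrane on the very structures I would count.

First, I'll load fresh cells for 24 to 48 hours, with acetylated LDL for true droplets and native LDL as a baseline. I'll keep serum in, since native LDL can load cells heavily without it, and watch viability because the hemiester can kill cells.

Next, I'll stain LAMP-2, ADRP and Bodipy together and draw intensity profiles in single slices. LAMP-2 peaks on either side of a Bodipy core will mean an endolysosome, whatever ADRP shows. I'll fix the ring threshold so that the acetylated LDL droplets come out negative.

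Only structures with ADRP and no LAMP-2 ring will count as droplets. For each cell, I'll divide each class's summed volume by total Bodipy volume, giving double-positive and unresolved structures their own columns. Large size hints at trapping but won't decide anything.

Then I want independent checks. Electron microscopy should show a bilayer around dense contents for endolysosomes and only a monolayer for droplets. By mass spectrometry, the cholesteryl linoleate-to-oleate ratio should stay nearer our input LDL if lipid is trapped, and fall toward the acetylated LDL control if it is hydrolyzed and re-esterified. A 96-hour chase without particles should substantially deplete droplets while trapped lipid remains.

The evidence behind my concern is narrow, with one cell line, high doses and separately stained markers, and other labs have mixed results. I have to find out whether it holds for our liposomes. Meanwhile, I'll label the figure "ADRP-decorated neutral lipid structures" and leave the compartment unassigned.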